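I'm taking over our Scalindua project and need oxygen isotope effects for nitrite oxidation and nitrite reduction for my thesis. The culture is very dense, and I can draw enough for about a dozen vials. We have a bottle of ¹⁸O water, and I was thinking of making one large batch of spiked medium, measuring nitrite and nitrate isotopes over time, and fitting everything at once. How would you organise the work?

Spend your twelve vials on four waters in triplicate: unlabelled and about +26, +57 and +110‰. In dense Scalindua, fitted oxygen effects drift by several per mil with the label, and one batch of medium would give you no way to see it.

Spread each draw of cells across all four waters. Fit the vials one at a time, including nitrite–water exchange. Against water δ¹⁸O, plot both oxygen effects, any nitrogen effects and the nitrate term E (⅔ of the oxidation effect plus ⅓ of the water-incorporation effect).

If only oxygen drifts, suspect a label-dependent model or calibration error. If nitrogen moves too, consider run differences or parameter trade-offs as well. Then refit with biological exchange held at a common rate, trying 0.108, 0.120, 0.132, 0.150 and 0.180 per hour. This only tests sensitivity, and you should expect the oxidation trend to survive it.

Merge the results only if they are tight, agree between waters and reflect more than your priors. If they don't, give each water its own row in the thesis and use the spread as your uncertainty.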